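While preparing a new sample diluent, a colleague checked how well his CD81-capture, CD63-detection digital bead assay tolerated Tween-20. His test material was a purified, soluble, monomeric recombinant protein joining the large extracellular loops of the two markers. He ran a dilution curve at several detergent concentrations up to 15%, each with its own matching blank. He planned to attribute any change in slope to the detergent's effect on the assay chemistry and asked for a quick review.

His interpretation is sound. Tween-20 complicates a two-marker reading when the proteins sit on vesicles. There it can raise the signal, probably by dividing each membrane into several pieces that still bear both markers, and a negative control calls for extended sonication instead. His material is a single soluble molecule containing both binding sites. It has no membrane to divide, so the detergent cannot multiply the detectable objects in that way.

He can analyze the plate as planned. For each detergent level, he should subtract the matching blank from the average enzymes per bead and fit the linear part of the curve. Dividing that slope by the slope without added detergent gives the relative response. A ratio near one indicates tolerance, while a departure beyond replicate scatter points to an effect on the assay itself, such as altered binding or reduced loss to tube walls. He should also compare the blanks and then choose a diluent that meets his usual precision and sensitivity limits. No sonicated sample is needed.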